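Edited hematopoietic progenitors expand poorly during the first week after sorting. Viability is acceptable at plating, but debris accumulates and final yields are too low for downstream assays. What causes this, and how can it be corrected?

The likeliest cause is delayed apoptosis from editing, compounded by sorting. Electroporation and DNA breaks trigger stress and p53 responses, and damaged cells can still exclude dye at plating, then die over the next one to three days. I'd first allow 48 to 72 hours of recovery before sorting and replate more densely.

In order of likelihood, these are the causes to address:

- Editing toxicity rises with reagent dose. Use high-fidelity Cas9 RNP with modified synthetic guides, titrate to the lowest effective amount, and minimize donor DNA or AAV6. Avoid plasmids.
- Sorting adds mechanical damage. Use a 100 µm nozzle at about 20 psi, keep the sort short, and collect into medium in protein-coated tubes.
- Sparse cultures recover badly. Recount after sorting, since sorter counts often overstate recovery, and plate at 200,000 to 500,000 cells/mL, using round-bottom wells for small numbers.
- Cytokine support may be inadequate. For human CD34 cells, use serum-free medium with fresh SCF, FLT3L and TPO at about 100 ng/mL each, topping up every two to three days. IL-3 at 10 to 20 ng/mL raises yield but promotes differentiation.

To separate these in one experiment, compare untreated, mock-electroporated, AAVS1-edited and target-edited cells, each with and without sorting. Take absolute live counts and Annexin V readings at 24 and 72 hours, then count on day 7.

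Loss in the mock group implicates electroporation, loss with both guides suggests the DNA damage response, and loss only after sorting points to the sort. If untreated cells also struggle, look at the medium or starting material. If only target-edited cells fail, you may have a real phenotype, so confirm with a second guide and see whether edited alleles decline over time.

If yields remain low, skip sorting when editing exceeds roughly 80%, or try transient p53 inhibition with GSE56 mRNA, provided you aren't studying apoptosis or DNA repair.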